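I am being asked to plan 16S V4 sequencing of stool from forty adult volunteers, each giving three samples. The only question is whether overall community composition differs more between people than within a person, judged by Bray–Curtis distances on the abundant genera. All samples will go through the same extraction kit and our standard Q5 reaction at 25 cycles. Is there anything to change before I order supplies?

I'll keep the Q5 protocol as it stands. If I were counting rare taxa or looking for unexpected members of a defined mixture, I would compare enzymes on a mock first, because high fidelity can come with many chimeras and UCHIME misses some. Here, though, I only need a coarse comparison of stool communities, and at that level differences between people outweigh the choice of enzyme. Consistency is the priority, and every sample already gets identical treatment. I'll order enough Q5 for the whole set, filter the reads as usual and calculate the distances.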